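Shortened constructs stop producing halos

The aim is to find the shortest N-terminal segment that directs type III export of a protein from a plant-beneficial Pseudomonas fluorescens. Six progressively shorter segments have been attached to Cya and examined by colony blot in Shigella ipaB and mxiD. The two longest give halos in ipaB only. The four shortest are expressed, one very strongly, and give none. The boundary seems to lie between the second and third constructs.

The halo may disappear before the signal does, so assay all four short constructs in liquid before placing the boundary.

Harvest both strains during exponential growth. Blot the cells and their medium, concentrated about 25-fold, with anti-Cya. Run a long construct and a known non-secreted fusion alongside. For each transformant, require that cAMP receptor protein is absent from the medium and, in ipaB, that IpaD is present there.

Because the constructs differ in expression, raw supernatant bands will mislead. Divide each supernatant intensity by the supernatant-to-pellet ratio of culture volumes loaded, then divide that value by itself plus the pellet intensity. Use unsaturated exposures. No threshold is established, so read these shares against your two references.

A segment retains the signal if a clear share is exported by ipaB alone. It scores negative if nothing is exported, or if very strong expression yields just a trace. Release by mxiD or a failed control leaves it undecided. Even a confirmed negative may reflect poor presentation, so the boundary applies to these fusions in Shigella.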